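Find no product in a Pichia harvest, and you might call the yeast a poor expresser. But in diluted salts it can make protein and then destroy it, possibly because nitrogen starvation releases proteases. Or take archaea that live on ammonia. Give them extra, and growth can still halt early, probably because the pyruvate that mops up their peroxide is exhausted. Both have fuel, and both seem held back by another supply.

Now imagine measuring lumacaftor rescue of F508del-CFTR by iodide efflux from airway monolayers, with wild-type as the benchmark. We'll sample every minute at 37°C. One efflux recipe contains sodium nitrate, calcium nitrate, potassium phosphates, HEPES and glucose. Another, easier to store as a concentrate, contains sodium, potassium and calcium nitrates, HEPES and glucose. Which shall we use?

Notice that convenience has cost the second recipe an ingredient, and having enough sugar tells us nothing about whether cells will miss it. Phosphate could be our nitrogen or pyruvate, though the mechanism differs. We know from Ussing chambers that leaving it out shrinks lumacaftor-rescued current some 2.5- to 4-fold, with no evident effect on wild-type. If efflux follows suit, we'd undersell the drug, benchmark and all.

So take the first recipe, using 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, and keep its sodium, which phosphate needs at the apical surface. Because we're extrapolating, run some matched monolayers without phosphate, at the same potassium and pH. Look for slower CFTRinh-172-sensitive efflux in corrected cells, with wild-type unchanged.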